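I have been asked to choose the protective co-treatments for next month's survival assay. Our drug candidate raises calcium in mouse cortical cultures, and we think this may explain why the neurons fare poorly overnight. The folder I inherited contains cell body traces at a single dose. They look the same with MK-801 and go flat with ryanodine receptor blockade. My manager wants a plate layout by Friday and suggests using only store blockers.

I should keep an MK-801 arm and a combined arm until I have measured influx. These traces establish only that the somatic rise depends on stores. Considerable NMDA receptor entry could be happening elsewhere, probably in neurites, so dropping MK-801 might discard a useful protectant.

Before trimming the layout, I will image several doses with each blockade, both, and neither. I need separate baseline-normalized traces for cell bodies, neurites, and all cellular area, each shown to respond to NMDA.

Because the neurite location is unproven, a negative image will not settle it. I will also give sister wells ⁴⁵Ca with the candidate for ten minutes, rinse in ice-cold calcium-free buffer with 2 mM EGTA, lyse, and count. Blockers shift basal uptake, so I will use fractional block = 1 − (candidate with blocker − blocker alone)/(candidate − vehicle).

If MK-801 removes evoked uptake, its arm stays. If that uptake also persists under store blockade, the proposed layout would have left an entry route open. Whether that route harms the cells is for the survival assay to answer.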